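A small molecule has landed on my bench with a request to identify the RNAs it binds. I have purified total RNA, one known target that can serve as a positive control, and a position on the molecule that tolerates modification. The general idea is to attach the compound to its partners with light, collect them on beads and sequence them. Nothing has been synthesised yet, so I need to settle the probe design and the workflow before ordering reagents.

My most important decision is when to add the capture tag. Building desthiobiotin into the probe would avoid a click reaction and cleanup that cost about half the sample. However, the tag or linker apparently associates weakly with RNA, and crosslinking can turn that into enough background to mask a real target. Such a probe can still pass competition. I will therefore tag after crosslinking.

I need two diazirine probes with small terminal alkynes, one with the ligand and one without. Acylating an amine with 4-pentynoic acid NHS ester will supply the alkyne.

After setting aside input, I will give each probe 30 minutes with 5–10 µg of refolded RNA, followed by 15 minutes at 365 nm and ethanol precipitation. The click takes one hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. I will precipitate again, denature, and capture on streptavidin for an hour. The beads get two washes each in 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer. Five minutes at 95 °C in 95% formamide with 10 mM EDTA releases the RNA for column purification.

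Before making libraries, I will try 10–100 µM probe and measure the known target and two unrelated transcripts by RT-qPCR. Percent input is 100 × f × 2^(Ct_input − Ct_pulldown), where f is the fraction reserved. I want the dose with the highest target-to-unrelated ratio, since background also climbs with dose. The ligand-free probe should recover next to nothing, and free ligand should suppress the target alone.

Finally, I will compare sequencing triplicates with the ligand-free control, removing rRNA if messengers matter. Effects may be small, so my starting cutoffs are log₂ fold change above 0.5 and adjusted p below 0.05, with competition to confirm hits. Only one ligand–riboswitch pair underpins this approach, so my own qPCR checks must pass first.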